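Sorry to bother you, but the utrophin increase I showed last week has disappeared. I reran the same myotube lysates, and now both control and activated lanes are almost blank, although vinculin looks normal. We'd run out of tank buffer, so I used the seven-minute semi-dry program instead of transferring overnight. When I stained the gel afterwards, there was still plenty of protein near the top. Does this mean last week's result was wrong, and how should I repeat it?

No, this doesn't mean last week's result was wrong. It looks like a failed transfer. Utrophin is about 400 kDa and leaves the gel poorly in seven minutes, whereas vinculin, at about 120 kDa, moves much more easily. The protein left at the top of the gel and the loss of signal in both groups fit that well.

I'd make fresh tank buffer and repeat last week's protocol exactly, using the same lysates. If any details are uncertain, these are good defaults:

- Load 20 to 30 µg on a 3 to 8% Tris-acetate or 6% Tris-glycine gel, with a high molecular weight ladder. Heat samples at 70°C for ten minutes, since boiling can aggregate large proteins.
- Make the buffer with 25 mM Tris, 192 mM glycine and 10% methanol. Adding 0.02 to 0.05% SDS helps large proteins leave the gel.
- Transfer at 30 V for about 16 hours at 4°C onto 0.45 µm PVDF, prewetted in methanol.
- Before using any antibody, stain the membrane with Ponceau and the gel with Coomassie. Look for even transfer of myosin heavy chain, at about 220 kDa, and the bands above it.

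If the tank isn't an option, try the semi-dry unit's high molecular weight program with a low percentage gel, extending the time as far as the manual allows. Expect a weaker signal than you get overnight.

If the transfer looks good but utrophin is still missing, suspect degradation from freezing and thawing, especially if you see a smear or smaller fragments. Run a fresh lysate made with protease inhibitors alongside the old ones, and store single-use aliquots at minus 80. If that lane is blank too, try a fresh antibody dilution.

Once the bands are back, confirm the increase in three independent differentiations. Check a marker such as myosin heavy chain as well, because differences in myotube maturity can shift utrophin by themselves.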